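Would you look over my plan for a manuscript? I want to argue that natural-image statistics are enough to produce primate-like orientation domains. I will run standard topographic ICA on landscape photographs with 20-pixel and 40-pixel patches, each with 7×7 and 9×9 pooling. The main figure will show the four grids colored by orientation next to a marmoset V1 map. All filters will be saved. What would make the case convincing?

Your main figure needs to show each unit at its receptive-field center. Standard topographic ICA produces domains on the grid that are scrambled in visual space. Agreement among your four grids won't address this, since scrambling persists with patches 16–50 pixels wide and pooling from 5×5 to 11×11. That evidence comes from one image database, so expect it and check your own runs.

Start by fitting a Gabor to every filter and removing fits above 12.5% normalized mean absolute error. Mark each center with a color that wraps around at 180° of orientation, and leave the points unsmoothed.

Add companion panels of the grid colored by orientation and by center position. Watch for one image location turning up in widely separated regions. A lack of global retinotopy is the most plausible account, but local scatter or sparse sampling might also erase domains, and these panels won't prove the cause.

Then quantify evenness. For 4, 5 and 6 equal orientation classes, count each class's centers in B equal spatial bins, with B near the number of centers. Sum p log(pB) over occupied bins, p being the fraction in each. Rank this against 10,000 uniform random sets matched in size and region. The lowest 5% means unusually regular spacing. Draw nothing from high scores, as this statistic's ability to find domains is unproven.

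For the deciding test, compare orientation agreement between visual-space neighbors with many reassignments of orientations to the same centers. Run it also on simulated domains with your unit density and V1-like size and scatter.

Tell readers that V1 itself isn't established to keep its domains in this view, so scrambling alone doesn't disprove the model. If the simulation doesn't clearly beat its shuffles, hold back the claim. If it does, comparable model clustering justifies moving on to marmoset spacing and pinwheels. With much weaker clustering, describe the domains as a property of the grid only.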